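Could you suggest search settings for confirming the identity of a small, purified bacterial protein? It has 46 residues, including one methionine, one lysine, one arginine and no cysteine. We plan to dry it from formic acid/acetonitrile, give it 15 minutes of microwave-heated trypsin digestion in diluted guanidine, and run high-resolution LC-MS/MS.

Any search caps the number of uncut sites in a candidate peptide, and a fixed cap loses real cases whenever some lie beyond it. Microbiologists meet this when they sort bacteria with a sugar-binding protein and discard species undetected before sorting, thereby losing rare binders.

Your digest resembles those where the cap matters greatly. With whole bacterial extracts treated this way, heavily miscleaved peptides can dominate, and allowing five missed cleavages instead of two typically gives about 2.4 times as many peptides.

That loss, however, requires peptides with at least three uncut sites. Trypsin cuts after lysine and arginine, and your entire protein has only two such residues. Use the ordinary limit of two missed cleavages, which covers every possible tryptic product, and search against the expected sequence and your usual contaminants, with variable methionine oxidation.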